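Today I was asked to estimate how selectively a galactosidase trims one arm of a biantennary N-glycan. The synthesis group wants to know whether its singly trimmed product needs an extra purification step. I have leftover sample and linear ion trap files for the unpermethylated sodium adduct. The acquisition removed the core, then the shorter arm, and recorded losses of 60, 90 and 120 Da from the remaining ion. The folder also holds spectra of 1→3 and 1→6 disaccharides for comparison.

A quick fit to those disaccharides could make a perfectly selective enzyme look sloppy. If the product has only a longer 6-arm, the fit would still credit roughly 30% of the cross-ring signal to 1→3, and I would recommend removing an isomer that is absent.

The reason is the acquisition order. An unbranched 1→6 reference gives about 5:3.5:1, but a mannose freshly stripped of its 3-arm gives about 4:6:1. I need that second pattern here.

I will set the 60 Da loss to 4 and look for 6±1 and 1±0.5 in the other two. I will accept a longer 3-arm only if the 90 Da loss is at least five times each of the others. A value above 7 but short of that dominance would make me suspect both products.

Then I will rerun the leftover sample with the core removed last. A return to 5:3.5:1 would indicate that the enzyme mainly trims the 3-arm. I also want a known standard run both ways, since support for these ratios is slim.

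Even then, I cannot exclude a minor isomer. A tight purity specification will need a separate chromatographic measurement.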